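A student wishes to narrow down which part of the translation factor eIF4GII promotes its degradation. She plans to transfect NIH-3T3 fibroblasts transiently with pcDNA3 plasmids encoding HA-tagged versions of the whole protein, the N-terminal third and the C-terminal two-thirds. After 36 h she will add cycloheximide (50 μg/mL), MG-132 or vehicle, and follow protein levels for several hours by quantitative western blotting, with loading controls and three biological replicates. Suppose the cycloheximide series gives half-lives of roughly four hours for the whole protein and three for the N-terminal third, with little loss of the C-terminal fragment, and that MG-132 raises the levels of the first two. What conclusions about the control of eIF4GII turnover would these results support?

Cycloheximide stops translation, so the subsequent fall in a band reports degradation of existing protein. MG-132 inhibits the proteasome, so its substrates accumulate. Comparing fragments then shows which region carries the instability.

Could tagging or plasmid expression have created this pattern? HA is only nine residues long, and all three constructs share the tag and vector, yet one is stable, so neither imposes rapid turnover generally. Overexpression might shift the absolute half-lives, but the degradation machinery is evidently working, and each decay is measured against its own starting level. The comparison therefore holds.

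The results support the conclusion that eIF4GII turns over within hours in these cells, at least partly through the proteasome. The N-terminal third is sufficient for this behaviour, since it decays about as fast as the whole protein; three versus four hours is too close to interpret further. It is also needed for rapid turnover, since the fragment lacking it persists. The main degradation determinant thus lies in the N-terminal third, which smaller deletions could now dissect.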